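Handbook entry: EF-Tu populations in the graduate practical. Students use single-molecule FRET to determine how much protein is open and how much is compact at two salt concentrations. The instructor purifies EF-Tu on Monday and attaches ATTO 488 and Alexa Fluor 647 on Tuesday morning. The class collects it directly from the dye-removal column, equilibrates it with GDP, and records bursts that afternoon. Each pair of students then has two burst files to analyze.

1. Review the sample's history, because thawing frozen, labeled EF-Tu can unpredictably produce signal at E = 0.9–1 that mimics compact protein. The class sample comes straight from the column, so no comparison of thawed and fresh material is needed.
2. Select doubly labeled molecules, because those lacking an acceptor distort the low end.
3. Fit the open and compact peaks normally. Keep bursts above 0.9, since cutting them would discard real compact molecules.
4. Report each peak's share of the total area at each salt concentration, because those shares estimate the populations.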